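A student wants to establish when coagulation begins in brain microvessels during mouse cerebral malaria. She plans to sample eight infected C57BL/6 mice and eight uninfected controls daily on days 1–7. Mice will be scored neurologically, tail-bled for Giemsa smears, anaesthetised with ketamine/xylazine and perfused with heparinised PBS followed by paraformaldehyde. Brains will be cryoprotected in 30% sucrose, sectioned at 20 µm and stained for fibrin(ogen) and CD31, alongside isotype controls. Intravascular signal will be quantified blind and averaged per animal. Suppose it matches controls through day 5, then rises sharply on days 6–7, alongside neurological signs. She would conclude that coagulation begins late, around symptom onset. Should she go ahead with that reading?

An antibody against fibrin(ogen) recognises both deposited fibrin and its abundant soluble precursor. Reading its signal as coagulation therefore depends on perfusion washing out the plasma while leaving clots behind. Would a flush really leave clots behind at every stage of their formation? A firmly lodged thrombus should stay, and heparin will not dissolve it. Newly formed coagula, however, are likely to be small, loosely attached or still moving with the blood, and a flow that clears red cells from capillaries can carry them away too.

That matters because her conclusion depends on the absence of signal through day 5. A brain with no clotting and a brain with only mobile coagula could give the same clean section. The rise on days 6–7 would then mark when material became lodged enough to resist washing, which could well coincide with symptoms even if coagulation began days before. Identically perfused controls, blinding and isotype staining cannot distinguish these histories, since the loss occurs before sectioning.

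She should report only that perfusion-resistant deposits appear around symptom onset. To date the beginning, she should add live imaging of cortical microvessels on days 1–5 in infected and uninfected mice, with fluorescent fibrinogen and no heparin. Recordings of about half an hour would give transient, bright aggregates a chance to appear against the dim plasma. An excess on days when sections look normal would place onset earlier.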